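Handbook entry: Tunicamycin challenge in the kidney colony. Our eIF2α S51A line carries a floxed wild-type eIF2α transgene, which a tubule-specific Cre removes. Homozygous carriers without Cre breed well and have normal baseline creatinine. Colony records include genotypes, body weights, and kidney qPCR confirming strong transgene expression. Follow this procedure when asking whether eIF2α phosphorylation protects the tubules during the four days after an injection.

1. Breed heterozygous and homozygous carriers, each with and without Cre. **Cre-negative heterozygotes are the controls.** Rescued homozygotes lack an endogenous wild-type allele and, however healthy they look, may die from a normally tolerated dose.

2. Blot kidney for total eIF2α, because high mRNA can yield little extra protein. Divide by the level in noncarriers to obtain R, then estimate the homozygotes' wild-type share as (R − 1)/R. Treat values below a heterozygote's nominal 50% as a warning only, since this assumes unchanged mutant protein and no safe threshold is known.

3. Pilot all four genotypes for all four days, with frequent checks and humane endpoints, because partial rescue may merely postpone injury. Measure eIF2α phosphorylation, CHOP, creatinine, TUNEL, and cleaved caspase-3. The evidence for this concern is narrow and comes from liver, so our line needs its own test.

4. Set collection before the most sensitive group deteriorates, or that group will be missing from the analysis. Pilot a lower dose if you need later samples.

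5. Report rescued homozygotes separately. They qualify as controls only if signaling, injury, and survival match those of heterozygotes, since impaired controls make the pathway seem less important.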